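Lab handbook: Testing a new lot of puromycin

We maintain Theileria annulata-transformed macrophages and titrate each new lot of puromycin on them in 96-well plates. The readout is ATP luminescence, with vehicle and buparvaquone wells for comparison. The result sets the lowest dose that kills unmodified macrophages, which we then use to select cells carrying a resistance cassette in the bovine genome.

Host viability is an unsafe guide when the aim is to find antiparasitic activity, because schizonts can shrink considerably while their host cells grow normally. Here the dose is chosen for killing macrophages, so their viability is the right endpoint and parasite staining is unnecessary.

1. Seed unmodified cells at the density used for selection, because crowding changes the dose required.
2. Add a twofold puromycin series in triplicate, spanning full survival to complete killing, so that the threshold falls inside the range.
3. Include cell-free wells along with the usual controls, since they define the background expected when nothing survives.
4. Incubate for the planned selection period, because killing depends on time as well as concentration.
5. Read ATP and calculate (treated − blank) / (vehicle − blank), which makes plates comparable.
6. Choose the lowest dose that brings the signal to background, since excess drug can stress resistant cells too.
7. Return a parallel well to drug-free medium and check for regrowth, because a few survivors could overrun a selection.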